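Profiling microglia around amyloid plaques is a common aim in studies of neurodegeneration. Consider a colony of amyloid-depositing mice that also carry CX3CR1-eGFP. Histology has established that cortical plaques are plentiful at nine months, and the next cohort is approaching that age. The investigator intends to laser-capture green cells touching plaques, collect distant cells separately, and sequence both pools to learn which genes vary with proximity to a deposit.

Infiltrate the unfixed brain with sucrose before it is frozen. Perfuse 20 ml of phosphate-buffered saline (PBS) and 20 ml of 20% sucrose in PBS, then immerse overnight in 30% sucrose in PBS, preferably refrigerated. This treatment keeps bright microglia visible through dehydration while permitting RNA integrity numbers above 8. Untreated frozen brain generally fluoresces poorly, whereas paraformaldehyde sacrifices RNA yield and quality.

Freeze in isopentane at −40 °C and store at −80 °C. Cut 8-µm sections at −25 °C, holding them at −80 °C for no more than two days. Transfer slides directly to 70% ethanol for one minute. Stain plaques for one minute with 0.165% thiazine red in 75% ethanol, and give three 15-second rinses in 75% ethanol. Continue through 95%, 100% and 100% ethanol (one minute each) and xylene (twice, five minutes each). After at least an hour under vacuum, capture within three hours, pooling about 400 cells per sample.

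Because support comes from a single laboratory, verify fluorescence and RNA integrity on a trial slide. Neighbouring processes are also collected, so confirm key genes by in situ hybridization.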